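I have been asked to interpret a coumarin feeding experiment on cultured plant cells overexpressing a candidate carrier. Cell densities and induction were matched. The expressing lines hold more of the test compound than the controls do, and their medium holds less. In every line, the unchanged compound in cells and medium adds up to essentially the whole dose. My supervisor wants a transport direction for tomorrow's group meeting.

The whole dose is still present as the original compound, which settles how I can read these data. I would worry if the cells were rapidly glycosylating it, because an exporter can then deplete a large conjugate store while raising the free level inside. Full recovery as parent leaves no room for such a store here.

I will therefore compare the existing measurements directly, with no further assays. The expressing cells have gained compound and their medium has lost it, so I will report that the data support net import.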